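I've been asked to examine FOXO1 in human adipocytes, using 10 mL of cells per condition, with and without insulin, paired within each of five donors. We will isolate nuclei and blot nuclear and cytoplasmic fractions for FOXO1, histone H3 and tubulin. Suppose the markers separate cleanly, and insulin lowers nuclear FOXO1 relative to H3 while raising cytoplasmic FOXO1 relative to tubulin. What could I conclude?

Variation between people would be the first objection, but each donor supplies their own control.

I pause longer over fractionating a small sample, because a separation costs material and is wasteful if the measurement can do without it. For bulk adipocyte histones I would omit it, since whole cells homogenized in 0.33 M sulfuric acid can give two to three times the protein, still mostly histone.

That argument requires the nuclei to be merely a stop on the way to an extract. My question is where a protein resides, and extracting whole cells would erase the distinction. Recovering fewer nuclei also reduces FOXO1 and H3 together.

I could therefore conclude that insulin shifts FOXO1's distribution from nucleus towards cytoplasm. I'll isolate nuclei as planned and compare the normalized signals within each donor.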